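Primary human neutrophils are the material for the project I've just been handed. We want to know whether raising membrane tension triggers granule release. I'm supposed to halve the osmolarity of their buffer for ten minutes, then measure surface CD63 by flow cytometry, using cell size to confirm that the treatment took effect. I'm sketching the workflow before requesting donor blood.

Cell size is my only evidence for tension here, and it isn't enough. Neutrophil-like HL-60 cells lacking WAVE approximately double their volume at this dilution without a detectable enduring rise in tether force. Labs' findings vary, and donor cells need checking separately.

I'll pull tethers and measure volume on the same neutrophils before dilution and across those ten minutes, with an isotonic addition as my sham. Only a clear force increase over sham will justify pursuing tension as the trigger. Without one, I'll describe any CD63 change as a response to dilute buffer.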